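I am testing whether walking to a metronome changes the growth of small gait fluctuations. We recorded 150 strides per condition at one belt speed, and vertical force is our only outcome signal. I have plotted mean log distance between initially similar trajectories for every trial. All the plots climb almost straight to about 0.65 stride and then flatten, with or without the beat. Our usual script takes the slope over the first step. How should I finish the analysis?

Your usual script is appropriate. The thing to watch with a preset interval is whether the curves bend at different times. That happens when vertical force is analysed alongside centre of pressure, whose rise can continue for two strides or more, and it can justify setting endpoints by curve height. Your plots all bend together, and one step, or half a stride, lies within the straight section of each. You are therefore measuring the same phase in both conditions.

Keep the resampling and embedding procedure consistent across trials. Fit an ordinary least-squares line from 0 to 0.5 stride and record its slope as the short-term exponent per stride. Next, subtract each person's uncued value from their cued value. Report the average difference and its confidence interval, using a paired t test if the differences are reasonably normal. A positive difference means that nearby force trajectories separate faster with the metronome.

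Belt speed was constant, so it needs no adjustment. Include a figure with the fitted lines so readers can see that they end before the bend.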